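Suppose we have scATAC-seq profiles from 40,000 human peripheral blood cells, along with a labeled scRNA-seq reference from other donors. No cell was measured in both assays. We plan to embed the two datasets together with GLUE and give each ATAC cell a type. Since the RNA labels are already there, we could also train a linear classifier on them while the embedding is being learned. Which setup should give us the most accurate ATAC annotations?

Leave that classifier out. Its cross-entropy loss lowers GLUE's accuracy, and for most deep-learning integration methods it brings no clear gain on shared types. In about half of methods it also raises confidence on ATAC-only types, where every available label is wrong. The exception worth remembering is scDML, which benefits substantially.

So integrate without labels, and then let each ATAC cell's 30 nearest RNA neighbors vote on its type. If supervision still tempts you, take an annotated ATAC dataset and compare a loss weight of zero with a few nonzero weights, over several seeds, using that same vote. Score balanced accuracy on held-out ATAC cells, ideally from separate donors.

Why would correct labels fail to help? We don't know yet. They may organize the space around RNA distinctions that ATAC cells don't follow, or the extra loss may be poorly weighted against the method's own. The comparison serves you either way.

For our blood cells, then, we run GLUE unsupervised, and switch only if a nonzero weight wins by more than seed variation and passes a check for overconfidence on ATAC-only types.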